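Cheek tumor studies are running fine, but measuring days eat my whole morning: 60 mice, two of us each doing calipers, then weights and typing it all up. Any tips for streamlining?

The biggest saving is to stop typing things up. Connect digital calipers and a balance to a laptop so that a button or foot pedal sends each reading into a spreadsheet. Preload the IDs in cage order, and have the sheet calculate volume and percent weight change and flag endpoints or implausible jumps while the mouse is still in hand. Hide previous values from the measurer so they don't steer the reading.

If you're both measuring every tumor, have one person do all the calipers while the other fetches cages, checks IDs, weighs and records. If you're splitting the mice, the same arrangement removes differences between operators and helps keep the measurer blinded. Duplicate readings on five to ten mice occasionally will keep your backup calibrated. For studies underway, keep each animal's current measurer and switch with the next cohort.

Handle each mouse once: identify it, weigh it in a tared cup, scruff, measure and return it. The balance's dynamic weighing mode saves waiting for it to sit still. Barcoded cage cards help, and RFID chips are worthwhile if reading ear marks is the slow part.

If you have cone-beam CT, scanning five mice at once with automated left-right comparison can be about as fast as calipers. It also gives better baselines, since even duplicated caliper readings of small cheek tumors can be mostly normal tissue.

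At around a minute per mouse plus cage handling, 90 minutes is a reasonable target. If you can't buy anything yet, calling numbers to a partner who enters them directly gets you much of the benefit.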